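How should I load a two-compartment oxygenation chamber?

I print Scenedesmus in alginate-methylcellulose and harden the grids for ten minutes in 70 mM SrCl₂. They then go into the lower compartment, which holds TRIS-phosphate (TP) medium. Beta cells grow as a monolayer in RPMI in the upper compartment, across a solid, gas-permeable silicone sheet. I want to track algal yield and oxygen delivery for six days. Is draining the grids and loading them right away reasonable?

Yes, drain them and load them as you planned.

What matters is which liquid touches the algae after the strontium. When that liquid is RPMI-based, printed Scenedesmus can appear healthy and then die over the following days. People using a shared medium therefore give their constructs five minutes in TP first.

Your silicone sheet passes gases while keeping the two liquids apart. The grids enter their own medium immediately and never meet the RPMI, so there is no reason to add another bath.

Cover them fully with TP, assemble the chamber, and incubate at 37 °C with 5% CO₂. Use red light of 590–660 nm at roughly 100 µmol photons/m²/s, since continuous white light can kill beta cells.

For yield, record fluorescence under steady illumination (F) and during a saturating pulse (Fm′), then calculate (Fm′ − F)/Fm′. For delivery, measure dissolved oxygen in the upper compartment and compare it with a matching chamber containing an algae-free grid. That difference shows how much the algae improve conditions for your monolayer.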